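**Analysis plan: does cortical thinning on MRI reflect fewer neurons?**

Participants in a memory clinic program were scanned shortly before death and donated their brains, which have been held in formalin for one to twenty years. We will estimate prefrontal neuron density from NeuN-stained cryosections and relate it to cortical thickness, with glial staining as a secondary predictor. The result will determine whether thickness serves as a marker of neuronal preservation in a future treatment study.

Validate the NeuN antibody on the longest-fixed blocks before counting, because undetected neurons would corrupt the MRI relationship beyond statistical repair. Begin with mouse Abcam ab104224 at 1:5,000, which can withstand twenty years of fixation. Being monoclonal is no assurance: rabbit ab177487 handles one-year material but can go blank from five. Support is thin and varies across laboratories, so check against recent blocks and confirm neurons with cresyl violet. Include fixation years in the thickness model and examine each stain's drift separately, as GFAP may climb while NeuN, Iba1 and Nissl drop.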